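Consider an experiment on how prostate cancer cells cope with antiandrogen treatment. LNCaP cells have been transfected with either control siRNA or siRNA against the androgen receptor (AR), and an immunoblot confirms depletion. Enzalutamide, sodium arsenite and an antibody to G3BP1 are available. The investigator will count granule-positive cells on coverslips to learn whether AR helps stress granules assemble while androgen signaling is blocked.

Set the arsenite dose low, starting at 20 µM. Enzalutamide lowers the threshold for assembly, so the pair induces granules where neither does alone. Above about 100 µM, AR's contribution is hidden, probably because strong stress overrides a supporting factor. The customary 500 µM therefore invites a false negative.

To calibrate, give control-siRNA cells 10 µM enzalutamide or vehicle for 24 hours, then 0, 10, 20, 50 or 100 µM arsenite for 60 minutes. Take the lowest dose that produces clear granules with enzalutamide while each treatment alone stays at background.

Compare knockdown with control under that combination, fixing at 30, 60 and 75 minutes. Expect knockdown cells to trail at the first two times and catch up around the third. This pattern means delayed assembly and does not make AR essential.

Verify that G3BP1, YTHDF3, YB-1 and CAPRIN1 levels are unchanged. Because the window rests on one line and one siRNA, adjust the times to your controls and confirm with an independent siRNA.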